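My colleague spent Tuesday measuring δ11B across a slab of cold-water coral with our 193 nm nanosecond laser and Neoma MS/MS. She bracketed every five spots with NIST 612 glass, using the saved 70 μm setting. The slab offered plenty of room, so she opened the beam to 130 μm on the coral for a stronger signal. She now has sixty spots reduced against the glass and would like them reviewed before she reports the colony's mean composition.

Remeasure with the coral and the glass at the same beam diameter, within 10 μm, and with identical fluence, repetition rate and ablation mode. On this instrument, a sample beam wider than the standard's tends to raise carbonate δ11B, so her mean is probably too high despite the strong signal. Plasma loading and experience with older spectrometers would suggest a fall, which is the wrong direction here.

Coral is rich in boron, so 70 μm at 4.5 J/cm² and 12 Hz should serve for both materials. About 40 mV of 11B on 10^11 Ω amplifiers usually gives precision better than 1‰. She should start with a clean skimmer cone and include secondary carbonates resembling the coral in texture and B/Ca. Their measured minus accepted values should fall within combined uncertainty. Any pressed pellet also gets 70 μm, however quickly it ablates, because diameter matters more than mass removed.

She should not rescue Tuesday's numbers with a borrowed correction. Evidence for the rise is limited, and its size varies with material. Triplicates on a homogeneous carbonate at 50, 70 and 130 μm, against glass at 70 μm, would show how our system behaves.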